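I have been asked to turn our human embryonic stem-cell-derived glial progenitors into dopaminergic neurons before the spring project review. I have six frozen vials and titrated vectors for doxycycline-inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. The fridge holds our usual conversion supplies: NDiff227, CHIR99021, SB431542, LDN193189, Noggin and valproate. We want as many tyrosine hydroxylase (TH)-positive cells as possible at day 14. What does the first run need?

The medium needs the most thought. Those supplies make the recipe also used for fibroblasts, and with glial progenitors I should expect only about a tenth of the TH efficiency available in B27/Neurobasal without the cocktail. NDiff227 itself performs poorly here, so I must replace the base and drop all five additives. Even a short CHIR99021 pulse costs TH cells. Fibroblasts would be different, since they benefit from CHIR99021 and prefer DMEM/F12:Neurobasal with N2.

I will start 2 µg/mL doxycycline in glial medium the day after transduction and never withdraw it. On day 3, I will move to B27/Neurobasal with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.

TAU alone could make a poor medium look fine, so I will count TH cells per well and among TAU-positive neurons, then confirm with DDC. Ki67 and GFAP will reveal dividing cells and leftover glia. The evidence for this recipe is limited, so I will keep a few wells in our usual medium as a check.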